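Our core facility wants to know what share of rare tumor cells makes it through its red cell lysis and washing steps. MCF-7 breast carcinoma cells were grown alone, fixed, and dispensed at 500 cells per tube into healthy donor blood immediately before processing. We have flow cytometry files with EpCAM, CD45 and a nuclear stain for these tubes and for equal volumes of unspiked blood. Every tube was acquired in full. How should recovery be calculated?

Begin with what produces an event in the tumor gate. Of N cells added, a fraction r survives processing and is detected by EpCAM. If a fraction f of these carries CD45, and blood contributes B background events, the expected EpCAM-positive, CD45-negative count is C = N × r × (1 − f) + B.

In patients, f can be substantial, since tumor cells can take up CD45 from leukocyte vesicles over hours. It also differs from person to person. Such samples call for a lineage cocktail to mark leukocytes, with CD45 merely subdividing the candidates and lineage-positive candidates verified separately.

These cells, however, grew without leukocytes and were fixed before they touched blood, which was then processed at once. They began CD45-negative and had no real opportunity for uptake. Thus f is effectively zero, leaving r = (C − B) / N.

Use the ordinary gate. Count nucleated, EpCAM-positive, CD45-negative singlets, subtract the count in the matching unspiked tube, and divide by 500. The result describes how well these fixed cells survive handling, although it does not establish recovery from patients.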